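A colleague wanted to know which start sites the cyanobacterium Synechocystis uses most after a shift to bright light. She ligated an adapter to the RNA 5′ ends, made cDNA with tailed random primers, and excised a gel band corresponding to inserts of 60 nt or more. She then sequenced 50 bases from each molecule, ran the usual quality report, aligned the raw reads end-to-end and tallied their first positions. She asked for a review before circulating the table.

The table should wait, because the alignment assumes that the band held only long inserts. Short ones can survive gel selection, sometimes making up about half a library. Their reads continue into the 3′ adapter and fail end-to-end alignment, so sites yielding short products are undercounted. A standard quality report can overlook a custom primer tail.

She should search the raw reads for her own tail sequence and plot where it begins. If it is rare and almost everything aligns, her table stands. Otherwise, she should trim it from the 3′ side only and realign, retaining the reads that needed no trimming. Remaining failures can be shortened from the 3′ end, base by base, until they match exactly, stopping at about 14–16 nt because chance matches become common below that.

The revised table needs strand-specific counts for each insert length, with full-length reads, adapter-confirmed short inserts and other rescued prefixes distinguished. Scaling up her existing counts would not work, since the missing reads may belong to different promoters.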